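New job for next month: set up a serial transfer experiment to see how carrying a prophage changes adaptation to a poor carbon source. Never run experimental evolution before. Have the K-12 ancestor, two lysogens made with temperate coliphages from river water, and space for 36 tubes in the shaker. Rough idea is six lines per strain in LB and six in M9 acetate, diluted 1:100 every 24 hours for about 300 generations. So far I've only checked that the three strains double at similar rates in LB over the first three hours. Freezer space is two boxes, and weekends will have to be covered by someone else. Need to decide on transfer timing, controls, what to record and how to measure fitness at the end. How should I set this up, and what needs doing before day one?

I'll keep 1:100 every 24 hours, giving 6.6 generations daily for 45 days, provided acetate cultures can keep up. My LB check doesn't establish that, so first I'll pilot all three strains for five transfers in M9 with 0.2% sodium acetate. If end-of-cycle density keeps falling, I'll use 48 hours and allow 90 days.

I'll also record full 24-hour curves in both media, since some lysogens double normally in LB, then lyse early in stationary phase. Mine may not, but if OD drops, I'll check for induction by qPCR of phage copies per chromosome and consider transferring earlier, as daily lysis would select for prophage loss or inactivation.

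Before starting, I also need to confirm both prophages by PCR, titre free phage, sequence the ancestors and prepare neutrally marked competitors. Five lines per group, each from its own colony, would leave six spaces for blanks.

I'll use 5 ml at 37°C, with fresh filter tips and phage-free lines handled first. I'll log time, OD and mishaps daily, and check weekly for contamination, prophage loss and stray phage. Yesterday's tubes stay refrigerated as backups, and my weekend cover gets labelled tubes and a practice run.

Freezing in 15% glycerol at generations 75, 150, 225 and 300 takes 120 vials, leaving room for ancestors.

For fitness, I'll precondition each population and its own marked ancestor, compete them 1:1 in triplicate in both media, and plate at the start and after one cycle, with lines as the replicates. Competing lysogens against the phage-free strain would confound growth with phage killing. If a line loses its prophage, I'll compare growth curves instead.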